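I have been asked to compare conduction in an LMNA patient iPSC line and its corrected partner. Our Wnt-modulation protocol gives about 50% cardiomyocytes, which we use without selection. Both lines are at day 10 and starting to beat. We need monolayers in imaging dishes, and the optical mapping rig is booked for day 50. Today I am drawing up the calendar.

I have two ages to choose, one for dissociation and one for recording. Replating on day 40 would limit overgrowth in the dishes, but unpurified cells lifted after about day 20 tend to reconnect poorly. I could end up blaming LMNA for wave breaks that I caused.

I will therefore replate both lines on day 15, within the day 12-18 window, provided beating is coordinated. I will use about 5 minutes of TrypLE at 37°C and seed on Matrigel in RPMI/B27 with 10 µM Y-27632. The cells then stay put for 35 days, well beyond the 10-day minimum for recovery. Some wells of each line will remain undissociated.

On day 50, I will pace at 60 and 100 bpm, looking for 1:1 capture and unbroken wavefronts, and compare velocity and maximum capture rate with those untouched wells. Connexin 43 staining cannot replace this check.

The boundary is approximate and comes from one laboratory. With spare wells, I will replate on days 14, 18 and 24 and map them all on day 50.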